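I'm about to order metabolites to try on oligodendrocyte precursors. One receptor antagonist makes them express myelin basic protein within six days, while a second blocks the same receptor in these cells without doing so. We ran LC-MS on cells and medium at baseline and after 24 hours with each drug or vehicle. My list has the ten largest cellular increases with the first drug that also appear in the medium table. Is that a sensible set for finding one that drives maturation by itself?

Rebuild the list around your second antagonist, which shows you the responses that occur without maturation.

Return to all significant cellular changes, including decreases, and remove medium ingredients and changes shared with vehicle. Compare the three treatments by ANOVA and Tukey's test. Put a metabolite at the top if the effective drug separates from both other groups while the second antagonist matches vehicle. Other differences between the drugs follow. Anything they change alike belongs at the bottom, even with a huge fold change.

Drop the requirement to appear in the medium table. A molecule being pumped out can decline in the precursors yet stay below the software's cutoff outside, so both your filters would remove it. Extract each candidate's mass at its retention time from the raw medium runs, with no cutoff. A rise earns promotion, and a missing signal carries no penalty.

Order the exact leaders and run dose series for myelin basic protein and viability. This approach has little validation, and falling metabolites may simply be used up, so let those plates settle it.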